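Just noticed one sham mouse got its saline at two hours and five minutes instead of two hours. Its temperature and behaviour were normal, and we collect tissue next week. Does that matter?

No, a five minute delay in a sham's saline won't matter for tissue collected next week. It's within the ordinary spread of injecting a group of mice by hand, and the normal temperature and behaviour give you no reason to suspect anything else.

Note the actual time in your records, keep the mouse in the sham group and collect its tissue as planned. There's no need to replace it or shift its collection time.

If the protocol currently says exactly two hours, consider giving it a window for future runs, such as ten minutes either way, so that small delays like this are already covered.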